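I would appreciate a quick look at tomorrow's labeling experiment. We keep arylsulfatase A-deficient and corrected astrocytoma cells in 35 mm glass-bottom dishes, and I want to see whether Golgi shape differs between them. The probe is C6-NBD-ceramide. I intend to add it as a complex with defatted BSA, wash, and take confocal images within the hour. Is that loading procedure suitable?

Yes, go ahead with BSA. Albumin becomes limiting when you load anionic sulfatide, which cationic FuGENE HD delivers better, probably through charge pairing. Your ceramide probe is uncharged, so that reasoning does not apply, and albumin is its standard carrier. Collecting chase medium matters when measuring turnover through exported products, whereas you are examining organelle shape.

Label both lines identically with your usual complex, wash, and allow about 30 minutes at 37 °C for Golgi accumulation. Image in phenol red-free medium with matched settings, keeping illumination low to limit bleaching.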